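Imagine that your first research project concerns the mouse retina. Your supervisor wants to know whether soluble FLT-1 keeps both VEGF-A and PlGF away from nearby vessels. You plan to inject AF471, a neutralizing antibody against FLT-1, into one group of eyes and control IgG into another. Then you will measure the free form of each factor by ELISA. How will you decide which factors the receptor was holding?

You will be tempted to say that whatever rises was held and whatever stays flat was not. But that assumes the antibody releases both. Preload mouse FLT-1-Fc on a plate, and AF471 lowers the retained VEGF-A signal without lowering the PlGF-2 signal. Perhaps it alters the receptor's shape and loosens only VEGF-A. Perhaps PlGF-2 simply clings to the plate. The cause is unsettled, as is whether native soluble complexes behave this way.

So test each ligand before you inject. First, prepare replicate wells of receptor-Fc and of Fc alone, blocked identically. Load them with ligand at 2 ng/ml for two hours at room temperature. That order matters most, because any pool in the eye is there before your antibody.

Second, hold the ligand at that concentration and add antibody or isotype IgG for six hours, at doses spanning the expected retinal exposure.

Third, wash, measure within the linear range, and subtract the Fc-only signal. If your isotype wells have little left, repair the blocking or detection. This separates sticking from ligand that stays on the receptor, although it cannot demonstrate a shape change.

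Fourth, make sure your ELISAs see only free ligand. Antibody at the sample concentration should leave the standards alone, while 100 ng/ml FLT-1 should take them to background.

Now judge each ligand separately. If retinal-level antibody removes most of its receptor-dependent signal, a rise in the eye supports sequestration, and a measurable but flat level suggests a small pool or fast clearance. An undetectable level calls for a more sensitive assay.

If displacement is weak, a flat level settles nothing. Removing the receptor is your first alternative. It raises free VEGF-A in mouse eyes, though it is not established that it reveals PlGF. Knock the receptor down and confirm protein loss, or measure the complexes, before crossing that ligand off.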